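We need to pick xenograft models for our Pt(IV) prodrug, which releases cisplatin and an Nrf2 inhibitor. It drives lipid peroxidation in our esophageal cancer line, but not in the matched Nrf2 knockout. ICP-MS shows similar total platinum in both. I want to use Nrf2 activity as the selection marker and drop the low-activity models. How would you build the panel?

Keep the low-activity models until you know why the knockout is silent. It may lack the capacity to reduce your prodrug as well as the target. Total platinum counts intact and activated drug alike, so your marker could really be tracking activation.

First, quantify intact prodrug and liberated inhibitor by LC-MS in both lines at early and late times, with total platinum alongside. Do not substitute a glutathione assay, as protein cysteines can carry out the reduction. In parallel, compare vehicle with matched doses of prodrug, inhibitor, cisplatin and the free combination. Cisplatin skips reduction, so it shows whether the knockout can respond to active platinum. Confirm headroom with RSL3.

If uptake and release match and there is headroom, build the panel around Nrf2 activity, with an overexpressing line as a further target test. If release lags in the knockout, choose models that vary in both Nrf2 activity and measured release.

Evidence on Pt(IV) reductants differs between groups, so also check whether buthionine sulfoximine changes uptake and release in your parental line.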